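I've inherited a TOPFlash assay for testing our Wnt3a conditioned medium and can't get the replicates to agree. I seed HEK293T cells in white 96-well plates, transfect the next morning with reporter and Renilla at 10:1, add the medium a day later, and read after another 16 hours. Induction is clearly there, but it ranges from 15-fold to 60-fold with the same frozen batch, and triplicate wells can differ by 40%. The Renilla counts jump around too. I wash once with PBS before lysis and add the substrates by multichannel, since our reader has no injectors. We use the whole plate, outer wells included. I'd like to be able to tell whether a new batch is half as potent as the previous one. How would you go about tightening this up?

I would start by dropping the PBS wash and transfecting in bulk. HEK293T cells detach very easily, and jumping Renilla counts suggest uneven cell loss or transfection. Hand-adding flash substrates makes this worse, because the signal decays while the plate is being read.

Transfect one dish or six-well plate, keeping your 10:1 ratio and using a weak Renilla promoter such as TK. The next day, pool the cells and seed about 20,000 to 30,000 per well on poly-D-lysine, mixing the reservoir often. Use the inner 60 wells, fill the outer ones with PBS, and leave the plate on the bench for 20 minutes so the cells settle evenly. Once they have attached, add the conditioned medium and keep your 16-hour incubation.

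Switch to a glow reagent such as Dual-Glo, which goes straight into the medium and needs no injectors. Bring the plate and reagents to room temperature, reverse pipette to avoid bubbles, and wait at least 10 minutes after each addition. Aim for triplicate CVs below 15%. If they stay high, look at the raw channels: firefly and Renilla moving together suggest cell number or transfection, while independent scatter suggests pipetting or weak signal.

For comparing batches, stop relying on fold induction, since a small wobble in the unstimulated baseline can turn 60-fold into 15-fold. Freeze single-use aliquots of a reference batch and run it beside the new one on every plate. Use seven twofold dilutions in triplicate, starting at 50% medium, and dilute in control conditioned medium so that serum and spent medium stay constant. Fit the curves together and take their horizontal shift as the relative potency. A half-strength batch needs twice as much for the same response.

Before trusting it, test the reference diluted by half as a mock unknown on three separate days. You should get roughly 0.4 to 0.6. If you cannot, or you test batches often, move to a stable SuperTOPFlash line.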